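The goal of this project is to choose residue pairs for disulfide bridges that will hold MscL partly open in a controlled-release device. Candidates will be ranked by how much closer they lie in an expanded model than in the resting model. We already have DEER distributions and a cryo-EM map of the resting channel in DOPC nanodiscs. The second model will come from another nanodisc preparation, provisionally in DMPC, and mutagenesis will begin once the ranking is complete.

The ranking is meaningless if both models are closed, which is likely with DMPC despite its thin bulk bilayers. We will substitute DSPC, which favors expanded MscL in discs, mixing at room temperature and removing detergent at 4 °C, far below its 55 °C melting point. Because the mechanism is uncertain, imaging will wait until replicate DEER distributions depart further from the simulated closed distribution than the DOPC data do. Pairs will then be shortlisted from helix movements and tested biochemically, since the map is unlikely to resolve side chains.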